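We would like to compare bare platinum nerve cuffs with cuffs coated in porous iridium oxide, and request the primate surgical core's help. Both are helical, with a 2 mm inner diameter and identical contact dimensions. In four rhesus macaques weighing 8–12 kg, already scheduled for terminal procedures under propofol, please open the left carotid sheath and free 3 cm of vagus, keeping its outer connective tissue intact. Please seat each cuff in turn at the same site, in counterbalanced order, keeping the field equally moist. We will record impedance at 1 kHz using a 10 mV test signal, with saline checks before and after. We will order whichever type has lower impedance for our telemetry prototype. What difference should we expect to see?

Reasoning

Porous iridium oxide stores far more charge per unit of geometric area than bare platinum, so its interface impedance should be lower. How much of that will show on a nerve? The contact area is not given, but an illustrative five square millimetres of platinum at 20 microfarads per square centimetre gives one microfarad, or about 160 ohms at 1 kHz. The coating could remove most of that. However, it leaves the series tissue resistance, perhaps a kilohm, untouched. The total might therefore fall by only a few percent with large contacts, and considerably more with small ones.

Could poor fit imitate or conceal that advantage? A cuff much wider than its nerve would mostly measure surrounding fluid. The cervical vagus of a large macaque is roughly two millimetres across, though, so a compliant helix of this size is reasonable. Both types share the same geometry and site, and the intact connective tissue lies in both current paths.

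What about drying, swelling or handling making the second cuff look different? Equal moisture and counterbalancing prevent these from consistently favouring either material. Reseating will still add scatter, which could blur a small gap in four animals, but the saline readings already provide a cleaner comparison of the interfaces and would reveal coating damage during placement.

Might the measurement itself disturb things? Ten millivolts across about a kilohm drives only ten microamps, keeping the interface approximately linear and making nerve activation unlikely. Propofol has no plausible way to favour one surface over the other.

I would proceed with the comparison as described. I am fairly confident that iridium oxide will have the lower impedance, and less sure of the margin, which I would put at a few percent to a few tens of percent on the nerve for millimetre-scale contacts. Expect a larger proportional gap in saline, and if the nerve readings overlap, it will most likely be because tissue resistance dominates both cuffs.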